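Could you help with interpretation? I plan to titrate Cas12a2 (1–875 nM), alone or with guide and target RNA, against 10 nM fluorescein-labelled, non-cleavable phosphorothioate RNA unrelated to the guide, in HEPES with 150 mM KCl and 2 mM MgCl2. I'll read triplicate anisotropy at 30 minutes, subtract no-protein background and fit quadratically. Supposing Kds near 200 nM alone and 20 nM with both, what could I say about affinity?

Anisotropy rises when your labelled RNA binds a large protein and tumbles more slowly, so it tracks the bound fraction. The phosphorothioate backbone keeps cleavage from erasing that signal, and the quadratic fit allows for depletion, which matters with a 10 nM probe and a Kd near 20 nM.

The fit does assume equilibrium, so is 30 minutes enough? The slowest approach, at low protein, is set by the dissociation rate. With a typical protein–RNA association rate of roughly 10⁶ to 10⁸ per molar per second, a 20 nM Kd implies a half-time of about 35 seconds or less, and the weaker complex would be faster still. Even with association ten times slower than the bottom of that range, you would have about five half-times. Incubation time becomes a serious issue for much tighter or unusually slow binding, which is not expected for sequence-independent capture of a bystander RNA. Thirty minutes should be ample.

You could therefore say that Cas12a2 binds this unrelated RNA on its own, and that adding guide and target increases its affinity about tenfold, equivalent to roughly 1.4 kcal/mol at room temperature. That fits with activation opening up a binding site for collateral substrates. Report both Kds for this phosphorothioate probe in this buffer, with confidence intervals. The 200 nM value will be the less precise, since 875 nM protein reaches only about 80% saturation.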